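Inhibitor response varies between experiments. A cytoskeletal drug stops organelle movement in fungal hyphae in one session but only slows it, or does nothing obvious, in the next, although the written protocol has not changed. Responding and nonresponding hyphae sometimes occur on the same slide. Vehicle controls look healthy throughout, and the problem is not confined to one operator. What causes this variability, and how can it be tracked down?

The likeliest cause is variation in the dose that actually reaches the hyphae, especially if the nominal concentration is only just sufficient. Agar blocks and carried-over liquid dilute a small drop, and buried hyphae see the drug later than exposed ones. Use thin samples of fixed size, preincubate in at least ten volumes of drug solution, and time from first contact.

Next comes hyphal state. Growing tips, older compartments and germlings can differ in uptake and efflux, and damaged hyphae stop moving regardless of treatment. Standardize culture age, temperature and recovery after mounting, and score only hyphae that were growing beforehand, at a fixed distance from the tip.

Drug handling could explain differences between days, though less readily those within a slide. Use single-use aliquots, dilute just before use with vigorous mixing, and check for crystals.

To separate these, split one culture and compare the usual mount with a thorough soak, each at the usual and threefold concentration, plus a freshly made stock and matched vehicle. Rescue by soaking or a higher dose points to marginal exposure, rescue by fresh stock to handling, and persistent differences between hyphal types to physiology.

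If variability remains, image the target filaments. Intact filaments call for a wider dose range or a different inhibitor. Nocodazole, for example, can take hundreds of micromolar to act within minutes in Podospora, though this varies between labs and species, so titrate against fluorescent tubulin. Movement without the filaments suggests bulk flow or another transport system, so score directed runs separately from drift.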